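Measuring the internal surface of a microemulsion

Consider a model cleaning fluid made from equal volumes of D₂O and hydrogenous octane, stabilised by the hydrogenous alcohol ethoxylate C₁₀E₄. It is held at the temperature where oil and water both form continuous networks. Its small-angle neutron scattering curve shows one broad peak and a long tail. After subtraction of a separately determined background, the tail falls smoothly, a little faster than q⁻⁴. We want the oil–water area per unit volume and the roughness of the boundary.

Ordinary Porod analysis is appropriate here. It becomes doubtful with bulky hydrogenous sugar headgroups, which probably add a scattering layer of their own, making the fitted roughness too small and the area too large. C₁₀E₄ is an ethoxylate and has no such headgroup, so one blurred step describes its interface adequately.

Fit the tail to I = Kq⁻⁴exp(−q²t²), with the usual confirmation that q⁴exp(q²t²)I is flat. Integrate Q = ∫q²I dq and calculate S/V = πφ(1−φ)K/Q, using the oil fraction φ = 0.5. Report S/V and the roughness t with their normal uncertainties.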